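Whatever I attach to a molecule becomes part of the surface its partners meet. Two things I read today make the point.

The A2A adenosine receptor, given a bulky purification tag on its inner tail, binds antagonist normally but needs far more agonist to signal. The tag probably gets in the way of the G protein that relays the message.

A light-driven ion pump expressed in frog eggs can lose its current when even a small tag is joined directly to its C-terminus. Whether pumping or surface delivery suffers is unresolved, but a good pump gets scored as dead.

In both, the tagged version's behaviour is easily credited to the native one.

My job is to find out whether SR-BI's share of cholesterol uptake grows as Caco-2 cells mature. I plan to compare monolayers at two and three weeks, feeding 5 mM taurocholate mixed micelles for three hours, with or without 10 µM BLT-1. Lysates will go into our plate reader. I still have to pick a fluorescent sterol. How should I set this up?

I too will be watching a modified substitute, and its added group could break native contacts or make new ones. The dye is my tag, and entry through SR-BI is the function at risk. Unlike the silent pump, though, a sterol that finds another way in still gives a healthy signal. I would underestimate the receptor at both ages and might miss any change. Nor can I simply remove the label, so I need to swap it.

The particular fact to know is that 22-NBD-cholesterol can conceal SR-BI activity, probably through passive entry. Its signal can stay at vehicle level under BLT-1 while 21-methylpyrenyl-cholesterol loses over 60%, and more wells won't mend that. I will use the pyrene probe at 5 µM. Because labs disagree, I will first try BLT-1 on both probes at each age, reading pyrene at 330/400 nm and NBD at 470/530 nm. I won't treat NBD as a passive baseline until I have checked its response to carriers, ezetimibe and receptor knockdown.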